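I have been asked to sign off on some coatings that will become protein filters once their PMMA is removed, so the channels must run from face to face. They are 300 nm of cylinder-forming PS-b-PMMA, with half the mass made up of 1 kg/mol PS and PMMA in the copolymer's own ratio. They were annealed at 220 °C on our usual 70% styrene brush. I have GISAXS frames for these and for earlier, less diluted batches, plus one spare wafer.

My first instinct is to trust the brush, but its reputation for standing cylinders up comes from neat copolymer. Half of this coating is very short chains, whose ends probably draw them to the hard substrate. If the cylinders lie down, the PS matrix and its homopolymer can cover that styrene-rich surface, which compensates for shutting PMMA out. I should therefore expect horizontal cylinders, and those would make a useless filter. A lamellar version would mostly stand up, giving both additives access to the bottom.

I need the true primary peak, q*, before reading orientation. I will follow it from the least diluted batch upward, since the brightest spot may change identity. If the dominant in-plane peak ends up near 0.866q*, I will read that as cylinders lying flat.

Then I will cleave the spare wafer and image its edge right down to the brush. The substrate enrichment is only an inference, and the evidence covers a narrow set of conditions, so my signature waits for that image.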